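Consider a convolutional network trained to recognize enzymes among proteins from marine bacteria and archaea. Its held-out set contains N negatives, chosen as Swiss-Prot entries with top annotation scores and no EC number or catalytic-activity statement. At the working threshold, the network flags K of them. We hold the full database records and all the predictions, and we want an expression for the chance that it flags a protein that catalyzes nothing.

An entry can lack both annotations and still describe an enzyme, since its activity may appear only in other fields.

Let c be the fraction of negatives that are enzymes. If the network flags a fraction s of these and a fraction f of the true nonenzymes, then K = N(1 − c)f + Ncs, so

K/N = (1 − c)f + cs.

The raw rate therefore exceeds f by c(s − f). With illustrative values c = 0.10, s = 0.50 and f = 0.02, it is 0.068, more than triple the true rate.

One equation cannot fix three unknowns, and test recall cannot stand in for s, because similar mislabels in training may suppress detection. We must separate the mixture using the records.

Without consulting predictions, examine every negative's name, family, Gene Ontology terms and cautions, screening first for pseudoenzymes, inhibitors and noncatalytic subunits. Divide the entries into explicit enzymes, likely enzymes, supported nonenzymes and uncertain cases, then compare their flagged fractions. The first two groups' share approximates c, and their flagged fraction approximates s. Estimate f from supported nonenzymes, with and without uncertain cases. These estimates lack assay confirmation, and homology-based evidence may repeat the network's errors.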